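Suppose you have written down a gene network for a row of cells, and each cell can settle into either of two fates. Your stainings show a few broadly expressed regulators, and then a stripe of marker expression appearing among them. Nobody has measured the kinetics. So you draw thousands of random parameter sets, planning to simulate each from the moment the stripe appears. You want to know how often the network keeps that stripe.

Now, what goes into the cells at time zero? If you paint in the stripe and leave everything else blank, you have removed regulators that the tissue already contains. While a missing repressor builds up, its target can fire in the wrong cell, and feedback makes the mistake permanent. You then blame parameters that could have held the pattern perfectly well. Your success fraction can come out severalfold too low.

So take the regulators that were there first, and write their equations for one cell with the later signals off. Set every derivative to zero and solve. Use a root finder, since an integration might just oscillate, and try several guesses to see whether the answer is unique. Put those levels into the cells that express them, then add your stripe.

And here is the part to remember: solve again for every parameter set, because new rates mean new resting levels.

The evidence on the size of this effect is narrow, so run your own draws both ways and report both fractions.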